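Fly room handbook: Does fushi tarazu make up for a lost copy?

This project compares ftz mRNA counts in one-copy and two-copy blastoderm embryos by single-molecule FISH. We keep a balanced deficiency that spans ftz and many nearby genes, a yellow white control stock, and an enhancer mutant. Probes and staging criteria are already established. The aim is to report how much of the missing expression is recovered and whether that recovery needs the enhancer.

1. Look up everything the deficiency removes, especially genes used in oogenesis. A carrier mother may provision her eggs differently, which can increase expression even of a gene transcribed only by the embryo. Comparing her offspring with ordinary controls can then make partial recovery appear complete, however many embryos you image.

2. Make the main cross with deficiency fathers and yellow white mothers, and use yellow white mothers for the controls too. This is the most important step, because it changes copy number while holding maternal genotype fixed.

3. Set up deficiency mothers with yellow white fathers at the same time. This reciprocal cross reveals how much the parent of origin matters.

4. Repeat both directions for the enhancer mutant, again matching control mothers in the main comparison. Using one direction throughout helps you compare genotypes, but it can still make a mutant with no compensation seem to retain some.

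5. For each direction, compute R = mean one-copy count / mean two-copy count. Recovery is 2R − 1, so a ratio of 0.75 would mean that half the loss is restored. Bootstrap whole embryos for intervals on each ratio and on their difference.

6. Compare the directions. If they agree closely enough for your question, direction is of little concern. Otherwise, present both and draw conclusions from step 2. Label anything based solely on carrier mothers as provisional.

7. Check the assay with an allele that makes mRNA but no working protein. Expect a ratio near 0.5 if compensation requires feedback. This check can pass despite a maternal effect, so keep both crosses.

8. Treat two-copy siblings as supporting controls. They cancel a maternal effect only if it multiplies expression equally in both classes.

9. Measure afresh for each deficiency instead of borrowing a correction. The evidence behind this precaution is limited, the maternal factor is unknown, and balancers may contribute. Shifts could go either way or be absent, and should be less of a concern with a precise deletion of a gene without maternal roles.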